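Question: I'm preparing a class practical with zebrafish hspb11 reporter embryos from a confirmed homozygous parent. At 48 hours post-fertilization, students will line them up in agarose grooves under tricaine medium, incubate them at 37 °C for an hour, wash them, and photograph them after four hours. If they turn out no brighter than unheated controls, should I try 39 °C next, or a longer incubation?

Best answer: People will ask whether the embryos carry the transgene, but a homozygous parent settles that.

Look at what you do purely to make them observable. Such steps can interfere with a living response, and sharing them with controls is no protection when one group has more to lose. Mouse eggs given extra chromosomes can stall under fluorescence filming more than filmed controls do, possibly from light damage, so an imaging effect looks intrinsic.

Your equivalent of filming is the anesthetic, which would flatten the response and make adequate heating seem too weak. This reporter appears to be induced by the muscle activity that mild warming causes, and tricaine for that hour abolishes induction even if you wash afterward.

So keep 37 °C for one hour and omit the tricaine. Give 20–30 embryos per group wells in which they can move, and have students confirm that the warm ones twitch more. Bring out the anesthetic and grooves only for photography, 4–5 hours later.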